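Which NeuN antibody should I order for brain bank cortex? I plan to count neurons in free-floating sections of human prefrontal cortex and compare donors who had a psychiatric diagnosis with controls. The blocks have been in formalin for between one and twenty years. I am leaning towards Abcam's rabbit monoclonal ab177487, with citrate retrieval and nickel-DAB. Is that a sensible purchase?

A NeuN count includes only the neurons your antibody can still detect, and after years in formalin, antibodies differ sharply. At 1:5,000 with citrate retrieval, ab177487 stains 50-μm prefrontal cryosections strongly after one year of fixation but reveals almost nothing from five years onward. Your older specimens could seem to have lost their neurons.

Order the mouse monoclonal ab104224, which still labels plenty at twenty years. After retrieval, apply it at 1:5,000 for 18 hours at room temperature, and use an anti-mouse secondary.

Labs do not all get the same results, so try both antibodies on adjacent sections from your longest-fixed blocks, alongside briefly fixed cortex and no-primary controls. The rabbit antibody is acceptable if it shows abundant neurons at both extremes, and no fewer than the mouse one.

Even a working NeuN stain weakens with storage, as do Nissl and Iba1, while GFAP can strengthen. Plan around ab104224, and pair each psychiatric case with a control that has spent a similar time in formalin.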